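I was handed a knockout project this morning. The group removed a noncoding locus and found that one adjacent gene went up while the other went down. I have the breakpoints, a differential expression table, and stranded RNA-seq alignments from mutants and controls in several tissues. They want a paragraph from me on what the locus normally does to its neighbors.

The table cannot tell me that. The missing DNA may have held termination signals on both strands, so any promoter left behind could now drive RNA into a neighbor. Sense transcription would add counts, and antisense transcription might reduce expression. A divergent neighbor is exposed too.

My main job is therefore to look at the whole interval. I will plot uniquely mapped reads by strand and genotype through both flanking genes, using tissues where the locus is active and an axis low enough to show intergenic signal.

In the controls, I need the real starts and ends. Transcription may begin upstream of the annotation, and there may be short antisense RNAs, with CpG islands hinting at their promoters. I will flag anything that keeps its start but loses its end, then follow it in the mutant to see whether it fades to background before the neighbor.

For numbers, I need windows shared by both alleles: surviving promoter to first breakpoint, and second breakpoint to neighbor. I will count each strand and test between genotypes. Dividing reads by window kilobases and by millions of mapped reads will show whether an extension is abundant enough to account for the gain.

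Next I will assemble mutant reads de novo, seeking transcripts that cross the junction and join the neighbor, and request strand-specific RT-PCR or long reads to confirm continuity. Even a continuous RNA may make no protein.

Tissues where the locus is silent give me a check, since extensions should follow the surviving promoter's activity. Changes there could reflect DNA effects, dissection, staging, or linked background.

How often this happens is not established, so I won't presume the answer. If I find extensions, I will describe an allele effect, leave normal function unresolved, and propose restoring a terminator to test causation. If good coverage shows none, we still have to separate the RNA, its transcription, and DNA elements.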